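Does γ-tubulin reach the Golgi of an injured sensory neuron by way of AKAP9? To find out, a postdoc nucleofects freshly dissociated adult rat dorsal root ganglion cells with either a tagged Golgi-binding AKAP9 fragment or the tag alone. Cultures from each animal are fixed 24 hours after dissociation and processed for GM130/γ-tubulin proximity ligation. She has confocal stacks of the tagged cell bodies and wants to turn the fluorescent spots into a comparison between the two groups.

Start with what produces a spot. The Golgi recompacts over roughly a day and recruits AKAP9, followed by γ-tubulin. Ligation gives a signal where γ-tubulin lies close to GM130. If AKAP9 provides the link, displacing it should reduce the count.

Next, consider which cells get counted. A neuron must remain healthy until it is measured. Over multi-day recordings, the fragment reduces viability, so dying cells mimic failed regrowth and weak expressers may dominate the survivors. Those experiments call for marked CRISPR knockout.

Here the cells were fixed at 24 hours, within the fragment's useful window. Any later decline cannot affect these images, so the ordinary comparison holds. Knockout would actually be less suitable, because depletion cannot be assumed so early.

She should count spots blind in intact, tagged neurons. For each animal, the ratio is mean spots per fragment neuron divided by mean spots per control neuron. Matching fixation times matters because recruitment is transient. A ratio consistently below one, with single-antibody controls showing little background, supports recruitment through Golgi-bound AKAP9.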